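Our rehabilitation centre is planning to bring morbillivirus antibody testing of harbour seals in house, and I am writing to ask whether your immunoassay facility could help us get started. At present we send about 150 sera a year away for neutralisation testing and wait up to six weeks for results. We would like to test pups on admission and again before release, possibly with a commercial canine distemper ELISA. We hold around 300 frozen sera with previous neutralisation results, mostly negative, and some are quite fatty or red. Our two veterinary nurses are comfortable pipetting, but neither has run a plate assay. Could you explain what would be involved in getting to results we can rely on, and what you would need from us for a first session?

This is a realistic project, and your archive gives you a good start. Distemper ELISAs can detect phocine distemper antibodies because the viruses are closely related, but the kit must be validated for seals. Allow roughly three months.

1. Choose the kit. Anti-dog conjugates may bind seal antibody less well, so look for seal data or a protein A or A/G conjugate. Try one kit on about ten positives and ten negatives before ordering more.
2. Train the nurses. Two days, followed by three independent runs each, should be enough. Aim for duplicates within about 15%, paying particular attention to washing and timing.
3. Compare with neutralisation. Use about 100 negatives and ideally 30 or more positives, including weak ones, to set a seal cut-off and an inconclusive zone. Positives will be scarce, so ask your testing laboratory for extras now.
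4. Assess the fatty and red sera separately. Spinning at about 10,000 g for ten minutes lets you sample beneath the fat, but will not remove haemolysis. Bleeding before feeds helps.
5. Test in parallel for the first 30 to 50 new samples, with negative and weak positive seal controls in every run. Afterwards, keep referring positives, inconclusives and about one negative in ten.

For a first session, we would need:

1. A spreadsheet of the archive, with dates, titres, the virus used for neutralisation, volumes and appearance.
2. About 20 sera, 200 microlitres each, covering negative, weak, strong, fatty and red samples, with transport and biosafety agreed beforehand.
3. Both nurses for a day, the proposed kit's instructions and your equipment list. You will eventually need a plate reader and a multichannel pipette.

Antibody on admission may be maternal, so retest that sample beside the release sample and record any vaccination. A negative result cannot exclude early infection, so sick pups still need isolation and PCR. If the ELISA validates poorly, negotiating scheduled neutralisation batches is the best fallback.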